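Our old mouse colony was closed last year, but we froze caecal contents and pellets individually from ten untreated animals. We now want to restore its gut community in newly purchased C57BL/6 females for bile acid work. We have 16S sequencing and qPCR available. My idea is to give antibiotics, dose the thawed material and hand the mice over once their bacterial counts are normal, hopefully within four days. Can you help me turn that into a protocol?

Pilot this exact transfer for four weeks, and judge it by which bacteria establish. Counts normalise within days even without an inoculum, while gavage needs about a week and can fail outright. Co-housing can be much quicker, but you have no live donors.

1. Sequence the archived pellets alongside baseline pellets from untreated new mice.

2. Score each sequence variant as log2(donor abundance / recipient abundance) + log2(donor prevalence / recipient prevalence), where prevalence is the fraction of mice carrying it. Decide beforehand how to handle zeros. With an adjusted differential-abundance P below 0.05, scores above 4 identify donor markers and scores below −4 identify native ones.

3. Set up separately housed transfer, antibiotics-only and untreated groups.

4. Give the first two groups ampicillin (1 g/L), neomycin (1 g/L) and vancomycin (0.5 g/L) in drinking water for seven days, followed by one day of plain water.

5. Gavage the transfer group on two consecutive days, using a freshly thawed aliquot each time. Give the controls vehicle.

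6. Sequence stool weekly for four weeks. Recipients should approach the archive's number of donor markers and keep few native ones. Watch for native rebound.

7. Compare unweighted UniFrac distances to the archive and to both control groups. Recipients should lie closest to the archive, although a nonsignificant difference does not prove equivalence. You lack concurrent donor controls, so include archived samples in every run.

8. If the pilot succeeds, repeat it in the main cohort, wait at least a week and verify composition before handing over.

If it fails, pilot recipients from another source. A community can establish in one direction between colonies and fail in the other, for reasons that remain unsettled. The one-week estimate comes from Taconic material in young Jackson females, so let your own time course set the handover date.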